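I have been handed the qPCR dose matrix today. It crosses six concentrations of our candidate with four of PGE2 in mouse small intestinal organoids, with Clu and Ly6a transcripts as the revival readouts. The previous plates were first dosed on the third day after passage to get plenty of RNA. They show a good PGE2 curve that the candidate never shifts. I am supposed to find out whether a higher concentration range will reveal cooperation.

I should change the day before changing the dose. Spontaneous YAP activity lasts only about 72 hours after passage, so a candidate that preserves it had little left to preserve. That good curve doesn't reassure me, since PGE2 also works in older cultures.

I'll keep the concentrations, start the candidate on Day 1, add PGE2 on Day 2 and lyse on Day 3, pooling wells for RNA. Our candidate may not depend on timing, so I'll include an equally long late arm, each arm having its own vehicle and single-agent controls.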